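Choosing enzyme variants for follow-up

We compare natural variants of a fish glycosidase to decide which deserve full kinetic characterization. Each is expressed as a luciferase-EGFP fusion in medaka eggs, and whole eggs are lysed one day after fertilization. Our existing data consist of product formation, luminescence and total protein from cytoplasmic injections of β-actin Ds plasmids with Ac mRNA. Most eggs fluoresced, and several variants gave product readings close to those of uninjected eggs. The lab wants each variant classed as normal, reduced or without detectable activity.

Each product reading arises from the amount of enzyme made anywhere in the egg, multiplied by its activity per molecule, plus background. When little enzyme is made, a weak variant looks inactive, and normalization cannot rescue a signal lost in background. Raise the yield before assigning classes.

1. Move every variant, including the reference, into an ef1αA Ds plasmid, and switch to yolk injection. Expect roughly three and a half times the expression. Cytoplasmic delivery is customary because it reaches the embryo, but these lysates do not require that. Make both changes, since ef1αA only matches β-actin in the cytoplasm, and β-actin does somewhat worse in yolk.
2. Confirm the improvement with the reference enzyme by trying both promoters at both sites. Support for the ranking is narrow, covering a single reporter and strain. Judge by lysate activity, since most eggs fluoresce under any condition. If eggs are scarce, compare activity per positive egg × survival fraction × positive fraction.
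3. Make each mixture with 10 ng/µL plasmid and 100 ng/µL Ac mRNA. Much less DNA lowers expression, and more costs eggs. Retain the Ac, as the effect of leaving it out is unknown.
4. Seat one-cell eggs in any orientation and inject 2–4 nL into the yolk. Allow 25% more eggs to cover the modestly higher mortality.
5. Hold at 28°C and collect fluorescent eggs at one day, as waiting loses activity. A signal concentrated in the yolk is the expected result.
6. Homogenize them intact, beginning at 40 eggs per 50 µL of buffer, and clear by centrifugation. Process uninjected eggs alongside to establish background.
7. Calculate (sample product − uninjected product) ÷ luciferase activity from the same lysate, using matched protein inputs. This corrects for unequal expression. Divide by the reference variant's value and classify using independent batches.
8. Report no detectable activity only when luciferase is strong and product remains at background. Repeat any variant with low luciferase, because it has not had a fair test.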